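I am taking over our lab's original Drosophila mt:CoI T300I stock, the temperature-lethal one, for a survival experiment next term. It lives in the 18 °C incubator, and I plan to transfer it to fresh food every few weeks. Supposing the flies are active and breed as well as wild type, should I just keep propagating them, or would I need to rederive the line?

Keep propagating them. Unexpected health is a concern when T300I has been remade in another maternal line and survives at 29 °C, because proline at CoIII 109 rescues it. Yours is the original, leucine-bearing stock, and it is at 18 °C, where that mutant is normally healthy. Vigorous flies there give you no reason to suspect a suppressor or rederive anything. Continue your usual transfers, keep a backup vial, and move only the experimental flies to 29 °C when term begins.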